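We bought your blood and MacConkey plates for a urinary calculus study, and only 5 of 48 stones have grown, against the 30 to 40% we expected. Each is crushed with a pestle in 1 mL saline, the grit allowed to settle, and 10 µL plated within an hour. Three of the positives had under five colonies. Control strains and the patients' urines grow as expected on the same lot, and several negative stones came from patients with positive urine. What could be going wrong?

Most likely, too few bacteria are getting out of the stone and onto the plate. Plating 10 µL from 1 mL gives a detection limit of about 100 CFU per stone, and your scanty positives suggest you're close to it. A pestle can leave bacteria trapped in the grit, and at these counts even a modest loss turns a positive stone negative. Your controls make a plate fault unlikely.

Try bead beating in 1 mL with steel beads in reinforced tubes, starting with one 15 second run at about 8,000 rpm. Instruments differ, so find the shortest run that gives a slurry, and check survival with a spiked sample. A brief run appears to release more bacteria than it kills, though it may not close your whole gap. Without a beater, grind to a fine slurry.

Resuspend immediately before sampling, spread 100 µL per plate with a wide-bore tip, and put the remaining grit into thioglycollate broth for five days. Report broth-only growth separately and run a saline blank.

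Perioperative antibiotics may also suppress growth, so rinse stones three times before crushing. For slow growers, hold blood plates in 5% CO2 for 48 to 72 hours.

Split your next ten stones into portions of equal weight, crush one and beat the other, and culture both at 10 µL, at 100 µL and in broth. Extra positives after beating point to poor release, and those at 100 µL to sampling losses, while broth-only growth suggests very few or inhibited organisms. Check new isolates against the blank and the patient's urine. If yield stays low, try 16S PCR on frozen portions and check stone composition. Calcium oxalate stones are often culture-negative even with positive urine, so your true rate may be below 30%.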